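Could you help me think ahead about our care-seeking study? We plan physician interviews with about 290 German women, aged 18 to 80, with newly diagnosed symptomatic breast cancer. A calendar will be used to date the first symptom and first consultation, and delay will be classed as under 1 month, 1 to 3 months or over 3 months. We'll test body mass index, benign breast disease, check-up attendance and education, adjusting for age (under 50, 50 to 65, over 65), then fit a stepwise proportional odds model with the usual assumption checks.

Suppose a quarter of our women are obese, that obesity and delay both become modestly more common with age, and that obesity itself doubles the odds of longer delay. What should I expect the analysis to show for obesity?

Three age bands leave some age variation uncontrolled, particularly between 18 and 49, so obesity could absorb part of the effect of age. To create an odds ratio of two, however, age would need to be strongly related to both obesity and delay within the bands. Both relationships are modest here, and banding removes much of their influence. The remaining inflation is probably a few percent, which fitting age continuously would readily check.

Precision matters more. About 72 obese and 218 other women, reasonably spread across the delay categories, give a standard error of roughly 0.26 for the log odds ratio. That implies roughly 75% power at the 5% level, somewhat less if long delays are rare or body mass index is split into several categories. Stepwise selection could therefore drop a real effect, and will slightly overstate it on average when it is retained.

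The analysis should most likely show obesity as an independent predictor of longer delay, with an adjusted odds ratio near 2 and a 95% confidence interval of roughly 1.2 to 3.3. The crude estimate should be slightly higher. If the doubling applies at both delay cutpoints, the proportional odds assumption should hold for obesity. There is roughly a one-in-four chance of missing significance.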